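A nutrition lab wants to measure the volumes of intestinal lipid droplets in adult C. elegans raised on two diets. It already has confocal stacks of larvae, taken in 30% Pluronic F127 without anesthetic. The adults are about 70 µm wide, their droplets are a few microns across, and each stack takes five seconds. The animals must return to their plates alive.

A stack records shape faithfully only if the object moves much less than its own width during acquisition. The gel holds larvae, but adults crawl through it at roughly 120 µm per five seconds, which is dozens of droplet widths.

Stopping them takes substantial friction against glass as well as gel, so the gap under the coverslip is decisive. With spacer beads, compression = 1 − (bead diameter / uncompressed worm diameter). Here, 40 µm beads give 0.43 and still allow about 24 µm per stack. Reaching 1–2 µm requires about 0.5–0.6, meaning a gap of 28–35 µm.

Therefore, mix 30 µm polystyrene beads into 30% w/v F127 at 4°C. Spread this on a coverslip and around worms in 10 µL of buffer. Within two minutes, press down to one bead layer, then let it set at room temperature. Adults tolerate ten minutes well and wash free in buffer.

Image the mid-body, since the nose stays mobile, and register small droplets, which can still shift a few microns. Labs report mixed results, so first track a landmark in several animals at five-second intervals.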